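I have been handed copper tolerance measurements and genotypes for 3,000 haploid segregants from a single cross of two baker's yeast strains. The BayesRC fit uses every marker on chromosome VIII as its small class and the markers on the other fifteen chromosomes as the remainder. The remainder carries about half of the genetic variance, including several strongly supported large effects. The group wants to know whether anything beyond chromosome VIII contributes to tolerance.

A rushed answer that dismissed the outside variance as leakage would throw away real loci. Leakage arises when markers in the big class are in linkage disequilibrium with causal variants in the small one and can stand in for them. With annotated SNPs scattered among unannotated neighbours, I would need to simulate traits on these genotypes before trusting the split.

Here, though, the small class is an entire chromosome, and all the segregants come from one cross. Chromosomes assort independently at meiosis, so markers on the other fifteen cannot substitute for a variant on VIII. Chance correlations among 3,000 segregants are far too weak to transfer half of the variance.

I will therefore read the fit in the ordinary way. I will confirm that independent chains agree, report each class's variance with its credible interval, and sum inclusion probabilities across neighbouring markers to locate the large effects. Provided the chains agree, my answer is that loci beyond chromosome VIII do contribute, and I will send the group the best-supported regions.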